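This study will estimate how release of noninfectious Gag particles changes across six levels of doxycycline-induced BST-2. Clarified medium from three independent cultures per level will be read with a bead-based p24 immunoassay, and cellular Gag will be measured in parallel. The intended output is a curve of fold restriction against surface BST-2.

The primary endpoint will be uninduced divided by induced pellet p24, adjusted for cellular Gag. The beads also capture free antigen, which may dominate at high BST-2 and flatten a thirtyfold effect to around sixfold. Equal volumes will therefore be spun at 23,000 g for three hours, with pellet and supernatant amounts reconciled against input. Because evidence for this bias is inconsistent across laboratories, the analyst must compare pellet/input at every dose. Unless those fractions are similar, whole-medium ratios will be labeled probable lower bounds.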